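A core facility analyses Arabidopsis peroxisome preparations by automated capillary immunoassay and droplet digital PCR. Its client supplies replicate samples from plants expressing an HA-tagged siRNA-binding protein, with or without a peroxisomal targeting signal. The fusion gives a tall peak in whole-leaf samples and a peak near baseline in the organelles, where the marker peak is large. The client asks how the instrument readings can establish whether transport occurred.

A protein peak counts only the molecules still present at harvest. That amount is roughly import rate multiplied by residence time, so a briefly retained HA fusion could give almost no peak with any antibody. Stable RNA left inside instead adds up over successive deliveries. Therefore, count a known bound siRNA by digital PCR, and infer import if it reproducibly accumulates only with the targeting signal, given comparable marker recovery and siRNA in both leaf extracts. Since the fusion may be scarce, titrate more peroxisomal protein into its capillaries than into the marker's, and report both loads.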